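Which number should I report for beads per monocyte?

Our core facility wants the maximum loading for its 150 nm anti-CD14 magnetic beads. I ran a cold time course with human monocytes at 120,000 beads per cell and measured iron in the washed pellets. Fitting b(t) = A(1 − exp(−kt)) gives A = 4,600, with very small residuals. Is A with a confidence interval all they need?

Best answer: Call that an apparent plateau at your stated dose. The capacity could be twice as high, or more, however good the fit.

About 96% of your beads are still free, but they may not be usable. Beads probably differ in antibody number and orientation, so the few good binders can run out while the cells still have room. More time in that suspension is unlikely to help. You need to replace the beads until loading stops rising.

1. Set up parallel tubes for one through five rounds, each with a million cells in 100 µL of cold PBS containing BSA.
2. Add your 120,000 beads per cell, converting to mass with your product's count per microgram.
3. Incubate for 30 minutes at 4°C, mixing gently every 10 minutes.
4. Spin at 300 × g for 10 minutes and discard the supernatant. For tubes due another round, resuspend, add fresh beads and incubate again.
5. Wash each finished sample twice by centrifugation. Assay iron against bead standards containing cells, and divide by the recovered cell count.
6. Report the level at which another round adds nothing. Expect to need about three.

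Take antigen-negative cells through every round too, since nonspecific binding builds up and can resemble extra capacity. Also include one incubation matched for total dose and time. Extra rounds increase both, and the evidence that they beat one large dose is thin.

The bead variability explanation has not been confirmed directly. You can check for depletion by giving new cells either used supernatant or unused beads at equal concentration. Poorer binding from the supernatant would support it.

Don't rely on a packing calculation to settle this, because reasonable radii and packing fractions move that ceiling severalfold. If fresh beads bring no increase, though, your 4,600 stands.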